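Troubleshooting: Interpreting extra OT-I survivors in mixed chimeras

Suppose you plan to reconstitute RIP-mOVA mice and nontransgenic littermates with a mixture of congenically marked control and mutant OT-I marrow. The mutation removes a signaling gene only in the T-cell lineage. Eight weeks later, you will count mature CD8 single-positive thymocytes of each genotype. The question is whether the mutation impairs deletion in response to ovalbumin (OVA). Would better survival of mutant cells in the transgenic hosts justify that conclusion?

Compare the mutant-to-control ratio among mature CD8 thymocytes in RIP-mOVA hosts with the same ratio in nontransgenic hosts. Normalize each to the ratio among preselection double-positive cells in that animal. This separates antigen-dependent loss from unequal engraftment or a general effect on maturation. Confirm also that control OT-I cells are depleted in the transgenic hosts.

RIP-mOVA does cause trouble when the claim is that dendritic cells obtained OVA from epithelium. Conventional RT-qPCR detects Ova RNA across several medullary antigen-presenting populations in this line, so presentation alone cannot show where the protein was made.

Your question makes no claim about that. Both thymocyte genotypes share one thymus and meet the same presenting cells, whichever of them produce OVA. Mapping transcripts in sorted subsets or changing lines would not alter the comparison.

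Use the chimeras as designed. If mutant cells are consistently enriched in RIP-mOVA hosts relative to antigen-free hosts, conclude that the mutation impairs deletion.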